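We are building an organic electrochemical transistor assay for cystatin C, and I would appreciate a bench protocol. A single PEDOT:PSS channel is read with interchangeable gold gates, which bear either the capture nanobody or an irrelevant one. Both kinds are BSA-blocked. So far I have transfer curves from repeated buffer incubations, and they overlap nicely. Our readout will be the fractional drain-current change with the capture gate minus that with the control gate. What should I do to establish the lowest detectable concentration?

Condition all your gates, capture and control alike, in 10 nM lysozyme in 1× PBS (about 0.14 µg/mL) overnight at 4 °C. BSA alone can leave a nanobody gate whose potential rises after meeting proteins that do not stay bound. Your overlapping curves came from buffer incubations, so they cannot exclude this. The transistor converts that rise into current, and subtracting it inflates the result if binding lowers gate potential or masks signal if binding raises it. Conditioning is meant to remove the rise while leaving capture intact.

On the first day, immobilize the nanobodies from buffer with 0.1% BSA, rinse in that buffer and then 1× PBS, and start the lysozyme incubation. Hold back some unconditioned spares.

On the second day, rinse in 1× PBS and give the gates 15 minutes in blank sample buffer at room temperature. Rinse in 0.001× PBS and collect baseline transfer curves in that electrolyte. Each sample then gets 15 minutes at physiological ionic strength, followed by an identical rinse and sweep.

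Complete these checks before quoting a limit:

- Take conditioned and unconditioned controls through every cystatin C level and through matrix lacking it. Conditioned gates must remain within blank scatter. If unconditioned gates do too, lysozyme is unnecessary.
- Inspect each gate's own change from baseline. The capture gate must retain its response and supply the dose dependence.
- Expose capture gates to unrelated proteins, because their nonspecific shift may oppose the control's.

Then set the threshold at the mean of protein-exposed controls, offset by three standard deviations toward binding, and convert it to concentration with your calibration.

Regard the recipe as a starting point, since support is limited and nobody has established why it works. Patient samples can sometimes disturb even conditioned controls. Lysozyme may associate with acidic analytes and cannot be used when assaying lysozyme or egg residues. Should it interfere, select another dilute protein blocker using the same checks.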